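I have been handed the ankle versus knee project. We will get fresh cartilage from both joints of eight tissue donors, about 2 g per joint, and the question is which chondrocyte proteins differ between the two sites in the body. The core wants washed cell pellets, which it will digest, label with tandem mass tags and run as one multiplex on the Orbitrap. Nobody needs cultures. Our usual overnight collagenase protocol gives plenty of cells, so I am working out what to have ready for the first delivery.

My first instinct is to digest faster and add a translation inhibitor. But living chondrocytes would keep signaling and degrading short-lived proteins, and no labeling scheme undoes that. Since I don't need them alive, I will fix the fresh fragments in 0.1% paraformaldehyde for 2 hours at 4°C, wash in PBS, and only then use pronase and collagenase. Cartilage fixed this lightly still releases its cells. They yield about 7,000 proteins by data-independent acquisition, so I should check our depth with tags on spare tissue.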